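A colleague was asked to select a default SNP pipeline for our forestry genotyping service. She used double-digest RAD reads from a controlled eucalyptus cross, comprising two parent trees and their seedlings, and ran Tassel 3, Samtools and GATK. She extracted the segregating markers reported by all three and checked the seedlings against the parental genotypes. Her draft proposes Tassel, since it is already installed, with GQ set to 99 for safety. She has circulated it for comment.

The draft leaves out the sites where callers can differ most. Overcalled heterozygotes make invariant positions look like rare SNPs, and selecting shared, segregating markers removes those positions from view. GQ 99 is no guarantee, because a biased model can be confidently wrong. Tassel 3 can leave tens of times more spurious sites than moderately filtered GATK. Evidence for that size is narrow and rests on old software, so she should measure it herself.

She should return to the full outputs and discard unrelated or badly sequenced trees, repetitive regions and sites fixed for the alternative allele. After GQ filtering, a site needs calls in roughly 80% of trees or more. Among its n called trees, she should calculate Ho as heterozygotes divided by n, and MAF as minor allele copies divided by 2n.

These values identify the cross more reliably than the parental calls do. Sites with Ho under 0.2 are AA×AA, and every genotype containing the minor allele is an error. That count is the most important addition. Sites with Ho from 0.2 to 0.8 are AA×Aa when MAF is at most 0.37, with minor homozygotes and inconsistent parents as errors, and otherwise Aa×Aa, with homozygous parents as errors. Sites above 0.8 are AA×aa, where homozygous seedlings and heterozygous parents are errors. Falsely heterozygous seedlings in the middle classes cannot be detected this way.

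Because GQ scales differ, she should repeat this over a range of cutoffs. Taking middle-class calls as yield, she needs separate plots of monomorphic and middle-class errors against yield, plus AA×aa errors against AA×aa calls. The recommendation should follow from errors at equal yield.

Markers delivered for mapping should have consistent parents and Ho near 0.4–0.6, with more latitude for small families. The revision should also check for Ho clusters near 0, 0.5 and 1, middle-class MAF peaks near 0.25 and 0.5, and linkage groups matching the chromosomes.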